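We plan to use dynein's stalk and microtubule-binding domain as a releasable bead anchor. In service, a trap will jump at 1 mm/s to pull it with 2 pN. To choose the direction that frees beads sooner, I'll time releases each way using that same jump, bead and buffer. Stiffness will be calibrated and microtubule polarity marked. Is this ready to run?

You are timing survival after an abrupt load, and a bond may respond to how a force arrives as well as to its size. With this fragment, jumps favour forward release while slow ramps show no preference, possibly because the loading spike alters the bond. That misleads people who take jump lifetimes to describe the protein under gradual loading.

The mistake requires carrying a result from one loading history to another, however, and your anchor will meet the very jump used in the test. Any extra release that it causes is part of the performance you want to measure.

Go ahead as planned. Compare the two lifetime distributions and choose the direction that releases sooner, which will probably be forward.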